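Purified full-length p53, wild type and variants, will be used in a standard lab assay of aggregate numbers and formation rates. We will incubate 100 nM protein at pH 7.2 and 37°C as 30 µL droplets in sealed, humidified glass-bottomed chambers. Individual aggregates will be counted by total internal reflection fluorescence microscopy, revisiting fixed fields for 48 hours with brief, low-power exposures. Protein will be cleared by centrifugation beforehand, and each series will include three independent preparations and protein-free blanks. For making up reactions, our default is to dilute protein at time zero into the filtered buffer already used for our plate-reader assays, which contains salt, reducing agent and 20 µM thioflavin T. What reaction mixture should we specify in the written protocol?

Your mixture needs to make aggregates visible without changing how many form. Salt affects aggregation, but at a fixed concentration it is simply part of your defined conditions. The reducing agent limits disulfide cross-linking and is likewise shared by all variants. Sealing and humidification address evaporation, centrifugation removes large pre-existing aggregates, and blanks reveal fluorescent debris. Glass may adsorb or nucleate protein, so your counts will describe aggregates at that surface, as is inherent in this method.

Thioflavin T is harder to dismiss. Evanescent illumination limits its background, and brief, weak exposures limit photochemistry, but it is also a cationic, aromatic ligand that binds in the dark. At 20 µM, it would be in 200-fold excess over p53 throughout nucleation and growth. A ligand that prefers particular conformations or assemblies stabilizes them, so it could raise or lower both counts and rates. Variants that expose different hydrophobic surfaces may respond differently, so the effect need not cancel against wild type. Neither blanks nor independent preparations would reveal this, and use in a plate reader does not show that the dye is inert.

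Adding dye only at readout would avoid that exposure, but you could no longer follow fixed fields over time. Lowering the concentration preserves your design. For an illustrative site with a dissociation constant of 10 µM, going from 20 to 1 µM reduces occupancy from about 67% to 9%. Aggregates with many binding sites may well remain visible, although both detection and freedom from interference need confirming.

I would specify 100 nM p53 in filtered pH 7.2 buffer with your usual salt and reducing agent, prepared without thioflavin T, with dye added separately to a provisional 1 µM. Before fixing that value, run one comparison using wild type and a destabilized variant against parallel droplets incubated without dye and stained at early, middle and late times, imaging at the same final dye concentration. Write in the lowest concentration that gives reliable detection and matches those freshly stained counts.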